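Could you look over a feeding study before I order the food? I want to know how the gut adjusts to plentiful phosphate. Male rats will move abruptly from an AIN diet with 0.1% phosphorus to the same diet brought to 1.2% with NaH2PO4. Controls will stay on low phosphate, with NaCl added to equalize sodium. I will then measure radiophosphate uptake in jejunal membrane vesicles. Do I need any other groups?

Yes. NaH2PO4 brings acid that NaCl does not, so your comparison changes two things. Such diets can paradoxically raise uptake, yet rat jejunal vesicles show no rise when all diets are at pH 7.2. Labs get differing results, so test this in your animals. Add a group receiving 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram of food, account for the sodium and potassium, and confirm in identically prepared water slurries that its pH matches the control's. Feed all three groups together, and attribute a rise to phosphate only if the matched group shows it too.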